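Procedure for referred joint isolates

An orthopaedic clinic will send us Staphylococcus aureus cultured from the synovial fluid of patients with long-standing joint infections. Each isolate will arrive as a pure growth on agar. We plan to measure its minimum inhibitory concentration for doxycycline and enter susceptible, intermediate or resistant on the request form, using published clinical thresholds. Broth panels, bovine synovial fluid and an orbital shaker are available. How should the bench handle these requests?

The usual test doses broth at inoculation, and its flaw is that it poorly models established joint infection. In shaken bovine synovial fluid, S. aureus develops microscopic aggregates and visible clumps, and can require much more antibiotic. Findings vary among laboratories, so people building such models should check their own isolate, drug and fluid. These requests, however, ask for a resistance category. The thresholds are defined in broth, so standard broth is correct.

1. Suspend fresh colonies to a 0.5 McFarland turbidity standard, which gives a reproducible starting density.
2. Inoculate twofold doxycycline dilutions in cation-adjusted Mueller–Hinton broth to about 5 × 10^5 colony-forming units/ml, because the thresholds assume that medium and load.
3. Include the routine growth, sterility and reference-strain controls, which show that the panel works.
4. Incubate without shaking at 35°C for 16–20 hours, since other conditions can shift the endpoint.
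5. Read the inhibitory concentration by the standard's rules so that its table applies, then assign the category and issue the report.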